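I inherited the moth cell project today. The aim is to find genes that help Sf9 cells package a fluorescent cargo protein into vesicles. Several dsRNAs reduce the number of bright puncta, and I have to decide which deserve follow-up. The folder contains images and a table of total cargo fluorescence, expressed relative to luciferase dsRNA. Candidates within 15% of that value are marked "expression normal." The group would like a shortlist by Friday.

Before I trust that label, I need to know what luciferase dsRNA does to these cells. One chance match to a moth transcript could lower cargo production, making equally suppressed candidates look normal. Consistent replicates would never warn me.

My priority is a plate with untreated cells, luciferase dsRNA and an unrelated control at the same dose, under identical expression conditions. I'll repeat it independently and calculate each control's per-cell intensity relative to untreated, with confidence intervals. Meanwhile, I'll search both strands for 19-nucleotide host matches.

Calling the luciferase ratio c, our filter admits losses up to 1 − 0.85c. A hypothetical c of 0.8 would let a 32% loss through.

If all conditions agree closely, the table stands. If both dsRNAs lower fluorescence equally, I'll suspect a general treatment effect and keep a dose-matched baseline. If only luciferase does, I'll multiply the scores by c provisionally, then retest fluorescence and puncta against a validated replacement.

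The precedent is only a qualitative fly cell report, so ours may be fine. Friday's list will say "similar to luciferase dsRNA, whose neutrality is untested."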